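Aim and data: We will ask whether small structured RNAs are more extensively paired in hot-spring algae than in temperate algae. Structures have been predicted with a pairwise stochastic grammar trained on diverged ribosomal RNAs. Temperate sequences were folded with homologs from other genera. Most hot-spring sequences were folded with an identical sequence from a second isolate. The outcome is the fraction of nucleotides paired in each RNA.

Identical sequences are as conserved in loops as in stems, and a grammar trained on diverged homologs can mistake that conservation for pairing. It might predict up to about a fifth more pairs than single-sequence folding without finding more correct ones. Comparing the existing folds could therefore create a false habitat difference.

For the primary analysis, we will refold every RNA in both groups with the parent single-sequence grammar, trained on the same structures. A secondary analysis will use only targets with partners of about 55–80% identity, matched for identity across habitats.

Because the bias has limited evidence behind it, we will measure it in our model. RNAs of known structure will be folded alone, with themselves, and with diverged homologs, and only the target will be scored. We will report sensitivity (correct/reference pairs), positive predictive value (correct/predicted pairs), and the first divided by the second. A rise in that quotient at steady sensitivity will indicate overcalling. Folds from identical isolates will serve only as controls.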